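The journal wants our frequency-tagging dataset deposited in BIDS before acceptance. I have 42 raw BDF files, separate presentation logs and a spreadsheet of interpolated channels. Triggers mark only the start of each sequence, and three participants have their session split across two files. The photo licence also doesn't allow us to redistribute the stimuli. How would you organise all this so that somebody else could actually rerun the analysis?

I'd convert the untouched recordings with one MNE-BIDS script, keeping them as BDF, which BIDS accepts. Name them along the lines of sub-01/eeg/sub-01_task-fpvs_eeg.bdf, and make the split recordings run-1 and run-2 of one session, noting any interrupted sequence. Check the reference, mains frequency and filter details in the JSON sidecars.

Sequence triggers are enough. Give each sequence one row in events.tsv, with onset and duration in seconds, condition, and base and oddball frequencies from the logs. Define the columns in events.json, including whether the trigger precedes the fade-in. Match trigger counts and intervals against the logs, especially around the splits.

Turn the spreadsheet into bad-channel entries in each channels.tsv, using status and status_description, and have your pipeline interpolate from those. Put the original logs and spreadsheet in sourcedata, scripts with software versions in code, and processed results in derivatives. Check logs and BDF headers for names and dates, and anonymise the deposited copies.

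BIDS doesn't require the photos. Give their source, identifiers, access procedure, display size and preparation script, using a custom identifier column instead of stim_file. Explain in the README that reanalysis doesn't need them, and list the epoch windows, harmonics, noise bins and electrodes.

Finally, run the BIDS validator and have a colleague reproduce one main figure from a fresh copy. OpenNeuro is a good home if your consent permits CC0 release. Otherwise, use a controlled-access repository.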